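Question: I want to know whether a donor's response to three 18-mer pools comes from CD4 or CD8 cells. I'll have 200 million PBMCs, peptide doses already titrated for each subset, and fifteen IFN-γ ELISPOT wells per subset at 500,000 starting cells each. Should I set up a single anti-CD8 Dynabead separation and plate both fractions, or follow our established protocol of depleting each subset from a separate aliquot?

Best answer: Paired depletions throw away cells that the opposite assay could have used, and when material is scarce, that costs wells. The single separation halves the requirement, because bead-bound CD8 cells respond to high-dose 18-mers about as well as CD4-depleted PBMCs, while the CD4 cells remain unbound and get a tenth of the dose.

Your thirty wells, however, take only fifteen million of your 200 million PBMCs by paired depletion. The waste still occurs, but it costs you no pool or replicate and cannot change which subset responds. Follow your established protocol: deplete two aliquots, discard the beads, and plate at your titrated doses.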